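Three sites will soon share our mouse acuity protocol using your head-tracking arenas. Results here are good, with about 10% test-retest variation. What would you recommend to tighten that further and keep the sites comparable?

Ten percent is already respectable, so I'd freeze your current protocol and put most of the effort into preventing offsets between sites. Give everyone the same software version and locked configuration, including drift speed (usually 12 degrees/second), contrast, staircase and threshold rule. Match platform height and viewing distance, and circulate one photometer to match black and white luminance at the mouse's position. Recheck monthly, since screens drift.

Match your head following smoothing in seconds, since frame rates may differ, and resist shortening it. Fast recentering may startle a mouse, whose jerk then shifts the pattern again. Check for this with live mice on each rig, and if it appears, lengthen the smoothing at all sites before starting.

The cheapest way to tighten results is to discard a familiarization session, then average two sessions on separate days. That could bring 10% down to about 7% if the noise is independent. Allow 30 minutes of room acclimation, test within the same two hour window of the light cycle, and use tunnel or cupped handling throughout.

Before the study, have each site test 10 to 12 mice twice, matched for supplier, substrain, age and sex. Agree on acceptance limits beforehand, such as site means within 10% of each other. If one site differs, rescore its videos centrally: a gap that disappears points to analysis settings, while one that persists points to the rig, handling or animals. A traveling operator can help separate those.

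Finally, run controls and every treatment group at each site, and include site in the analysis, so any remaining offset can't masquerade as a treatment effect.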